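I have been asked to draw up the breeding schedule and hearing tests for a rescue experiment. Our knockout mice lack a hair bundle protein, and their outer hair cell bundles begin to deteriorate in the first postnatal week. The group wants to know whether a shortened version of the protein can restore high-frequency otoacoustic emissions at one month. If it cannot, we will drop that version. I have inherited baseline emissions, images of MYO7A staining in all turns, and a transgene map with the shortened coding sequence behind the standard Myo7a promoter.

A failed rescue will mean something only if the protein reaches the cells being tested. High-frequency emissions depend on basal outer hair cells, and this promoter is essentially off there. It follows the canonical isoform, which is strong in inner hair cells and fades from apex to base in outer ones. The staining looks reassuring because the antibody sees several isoforms together. With this design, we could discard a perfectly good protein, so I need to fix the construct before scheduling anything.

First, I will define the target as outer hair cells, especially basal ones, from birth through one month.

Second, I will check each candidate gene for alternative starts, establish which transcript its promoter fragment belongs to, and look at that fragment's own reporter data. Basal MYO7A probably comes from a start about 10 kb downstream, but that is an inference, and I cannot treat the region as a working promoter.

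Third, I will rebuild the transgene as CAG, a loxP-flanked stop, the tagged coding sequence and polyA, and breed it with Atoh1-Cre onto the knockout background. Screening more founders of the old design is unlikely to overcome a native gradient.

Fourth, I will check onset. Myo15-Cre begins around day 4, and prestin drivers also start after birth, so either could miss the early damage.

Fifth, I will validate expression in newborns and at one month, since my replacement rests on general practice. I will image apical, middle and basal turns with identical settings, scoring inner and outer hair cells separately. I will record the fraction positive and divide tag intensity by MYO6 staining, which stays steady along the cochlea. Bright inner hair cells will not count as a pass.

Once basal outer hair cells express on time, I will book emissions tests for transgene-expressing knockouts, Cre-only knockouts and normal littermates. Those results can then inform our decision about the shortened protein.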